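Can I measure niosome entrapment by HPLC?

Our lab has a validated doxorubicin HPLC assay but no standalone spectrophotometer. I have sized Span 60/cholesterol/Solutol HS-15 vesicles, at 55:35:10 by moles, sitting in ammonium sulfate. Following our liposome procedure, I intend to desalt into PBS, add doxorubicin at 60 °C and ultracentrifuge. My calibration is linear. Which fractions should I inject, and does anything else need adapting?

Inject the supernatant and the whole suspension, equally diluted in a column-compatible solvent that fully dissolves the vesicles. Percent entrapment is 100 × (1 − supernatant concentration/total concentration).

The incubation is what most needs adapting, whichever detector you use. These niosomes need no warming to admit doxorubicin, and at 60 °C they retain less, seemingly because the driving gradient collapses. Neutral PBS also leaves most of the drug charged. The permeable fraction is approximately 1/(1 + 10^(pKa − pH)), with a pKa near 8.2, which probably explains why pH 9 Tris gives about double the measured entrapment.

Desalt into 0.1 M Tris, pH 9.0, and promptly add one part of 1 mg/mL drug in saline to nine parts vesicles. Allow roughly 60 minutes at room temperature, protected from light, then spin at 4 °C.

Alkali can degrade or precipitate doxorubicin, so compare its total peak area before and after incubation and centrifuge a sample lacking vesicles. Also run vesicles made entirely in Tris, since a sizable share of uptake is independent of the gradient. The temperature evidence is limited, but a heated aliquot will let you check it yourself.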